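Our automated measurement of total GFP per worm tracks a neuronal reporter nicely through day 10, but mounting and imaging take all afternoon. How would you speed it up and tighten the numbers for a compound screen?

I'd stop mounting and image anesthetized worms in black, clear-bottom 96-well plates on a motorized microscope. Wash off the bacteria, dispense 20 to 30 worms per well in M9 with 0.01% Triton, add levamisole to about 5 mM, and wait a fixed 10 to 15 minutes. Brightfield and GFP at 2x to 4x should take roughly 15 to 30 minutes per plate.

To tighten the numbers, segment on brightfield, subtract local background and record worm area, so compounds that shrink worms don't score as hits. Gut autofluorescence rises with age and can change with treatment, so include nontransgenic worms and measure just the head if it contributes much. If your promoter is rab-3, also check your older images for real GFP in the posterior gut, which can appear from about day 5 and would be another reason to measure just the head. Use the earliest day with a good signal window, staying within your validated ten days.

Treat the well as the replicate, with three per compound on separate plates. Keep exposure fixed and DMSO matched at 0.5% or less, fill edge wells with buffer, and normalize to vehicle wells scattered across each plate. First run a plate of positive and negative controls against your slide method, aiming for a Z' near 0.5, though less is workable with replicates.

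A COPAS sorter is a good alternative if you have access, whereas plate readers usually struggle with faint neuronal signals. Retest hits on slides and in nontransgenic worms to catch fluorescent compounds.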